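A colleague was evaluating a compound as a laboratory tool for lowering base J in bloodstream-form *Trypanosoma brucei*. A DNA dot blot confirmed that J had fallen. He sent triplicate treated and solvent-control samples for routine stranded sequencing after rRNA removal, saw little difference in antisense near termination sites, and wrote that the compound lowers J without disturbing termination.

His conclusion is premature, because even complete J loss barely shows in these libraries. They contain around 10–100 times the baseline antisense of poly(A) libraries, which probably swamps local peaks. He should make stranded oligo(dT)-selected libraries from the same RNA, include a J-null positive control, and plot treated-to-solvent antisense ratios around termination sites after scaling per million mapped reads. His existing libraries remain useful for broad increases of the kind H4v loss causes, which poly(A) selection overlooks. The revised note should give the result for each fraction.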